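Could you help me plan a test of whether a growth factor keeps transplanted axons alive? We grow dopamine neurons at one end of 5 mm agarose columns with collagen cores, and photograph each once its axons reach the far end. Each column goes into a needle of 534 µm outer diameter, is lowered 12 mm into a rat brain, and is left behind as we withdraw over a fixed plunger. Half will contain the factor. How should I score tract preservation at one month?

Score whether axons span the lumen, but first make sure they do so on the day of surgery. Your plunger protects the column only during release. On the way down, brain can enter even a 420 µm bore and crush the contents lengthwise, which you could later mistake for degeneration. Loading flush with the tip just makes the graft bear that load. Use a breakaway sheath in both groups.

1. Cut about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. This leaves a grip above the skull. Keep bare shaft above it for retraction.
2. Close one end with an electric bag sealer and trim the seal to 0.5 mm.
3. Cut through the seal three times, parallel to the tubing, to vent air and help it tear.
4. Adjust the seal and cuts in a gel phantom until the tip survives insertion yet opens with a gentle pull.
5. Load the column with its deep end nearest the tip and fit the sterile sheath.
6. Open the dura, descend fully, and lock the needle.
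7. Pull the sheath up with forceps until the tip breaks through.
8. Hold the plunger with a separate stationary arm while withdrawing needle and sheath.

Euthanise a few pilot rats immediately. Cut roughly 2 mm slabs containing the whole track, since thin sections can tear the graft. Immunolabel for about a week per antibody step, clear, and image by confocal microscopy. Check against your photographs for distinct cell body and axon zones and full-length axons. Intact agarose alone does not establish success. Score the one-month brains the same way.

The sheath enlarges the track's cross-section by roughly 65%, and its support is limited and qualitative, so the pilot matters. When choosing group sizes, allow provisionally for about half of well-delivered grafts lacking full-length axons at a month.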